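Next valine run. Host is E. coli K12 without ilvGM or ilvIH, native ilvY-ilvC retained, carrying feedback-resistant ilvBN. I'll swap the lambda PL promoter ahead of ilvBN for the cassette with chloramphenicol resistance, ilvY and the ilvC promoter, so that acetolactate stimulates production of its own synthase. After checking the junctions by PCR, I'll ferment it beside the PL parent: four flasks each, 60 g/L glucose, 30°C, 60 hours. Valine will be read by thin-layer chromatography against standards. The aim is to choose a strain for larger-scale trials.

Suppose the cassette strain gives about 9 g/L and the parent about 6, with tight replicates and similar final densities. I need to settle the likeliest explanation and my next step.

The obvious reading is that the cassette gives more useful ilvBN expression than PL does under these conditions. Acetolactate activates IlvY, which drives the ilvC promoter, so synthase expression can rise together with the native isomeroreductase that consumes its product. Similar final densities mean that extra biomass is unlikely to explain the gain.

Could thin-layer chromatography be too crude to rank the strains? It would be doubtful for a difference of 5–10%, but this is 50%, read against standards, with four tightly agreeing flasks per strain. Both share a host and medium, so any calibration error or co-migrating material should affect them similarly. Reading error is very unlikely to create a 3 g/L gap.

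The straightforward reading holds. The cassette strain is the better producer, at roughly 0.15 g of valine per gram of glucose supplied against 0.10, most likely through stronger or better-timed synthase expression. I'll take it into the larger-scale trials, with the PL parent as the benchmark.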